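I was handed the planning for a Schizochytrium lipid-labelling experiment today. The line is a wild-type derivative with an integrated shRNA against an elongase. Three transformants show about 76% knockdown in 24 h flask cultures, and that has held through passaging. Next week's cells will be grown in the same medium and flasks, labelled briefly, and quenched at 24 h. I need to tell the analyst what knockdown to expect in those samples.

Does my number need adjusting? It would if I were projecting from day one to day four, because silencing fades in ageing Schizochytrium cultures, perhaps for want of an RNA-dependent RNA polymerase. Then I would provisionally subtract about 20 points. But these cells will be quenched at 24 h, exactly the age already measured, so there is no extra time for fading. The passage checks are relevant for the same reason. I will use the ordinary calculation, one minus the normalised transcript ratio to the parent, and give the analyst 76% with the spread among transformants.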